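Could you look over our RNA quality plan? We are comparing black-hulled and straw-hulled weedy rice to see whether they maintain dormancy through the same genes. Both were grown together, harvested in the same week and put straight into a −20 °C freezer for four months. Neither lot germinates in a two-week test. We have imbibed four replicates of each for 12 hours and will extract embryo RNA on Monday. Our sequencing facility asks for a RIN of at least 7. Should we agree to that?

Yes, agree to it for both lots. I would ask for a lower threshold if one lot had lost its dormancy through months of warm, dry storage. Such seeds can give a RIN about two units below that of dormant seeds, even when they germinate fully, so a cutoff of 7 can remove an entire treatment. Storage damage and the breakdown of stored transcripts on the way to germination are the plausible causes.

Your lots spent their four months in the freezer, and both remain dormant. Neither cause separates them, so follow the ordinary plan.

1. Extract both types side by side in mixed order, so that handling does not follow hull color.
2. Measure RIN and inspect the trace for every sample. Good extractions from dormant rice should give roughly 8 to 9.
3. Treat anything below 7 as a likely handling problem. Check for thawing during grinding, RNase contamination and starch carryover, then extract again from spare seeds.
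4. Prepare all libraries with the facility's standard method and compare the two types as usual.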